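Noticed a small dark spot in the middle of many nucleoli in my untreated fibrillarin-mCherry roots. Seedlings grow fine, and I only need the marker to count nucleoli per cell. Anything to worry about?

No, that is almost certainly the nucleolar cavity, also called the nucleolar vacuole. It is a normal feature of plant nucleoli, common in actively growing root cells, and looks dark because it contains very little fibrillarin.

Count each ring as one nucleolus. If you're counting automatically, add a fill-holes step after thresholding and before any watershed (in Fiji, Fill Holes is in the Binary submenu under Process), so a ring isn't split into several objects. Count whole objects, since peak detection can find several maxima around one rim.

Take z-stacks at about 0.5 to 1 µm spacing to catch nucleoli lying above one another, and compare the same root zone and cell layer throughout, as nucleolar size and number can vary with cell type.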